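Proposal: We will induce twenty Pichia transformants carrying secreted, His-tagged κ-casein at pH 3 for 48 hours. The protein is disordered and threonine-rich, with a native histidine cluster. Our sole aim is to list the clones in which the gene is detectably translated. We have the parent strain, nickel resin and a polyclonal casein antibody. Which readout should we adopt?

Review: A blot is the natural choice, although it can make related forms look like one product. Yeast-secreted casein may well be cleaved, with O-glycosylated fragments running high enough to pass for whole protein and binding nickel even without a tag.

That misleads when the claim concerns length or intact yield. Yours concerns only whether translation occurs, and a casein fragment proves that as surely as a complete chain does.

Run an ordinary anti-casein western on the culture supernatants, with the induced parent strain as the negative control. Score a clone as positive if it gives a clear band absent from the parent, wherever that band runs.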